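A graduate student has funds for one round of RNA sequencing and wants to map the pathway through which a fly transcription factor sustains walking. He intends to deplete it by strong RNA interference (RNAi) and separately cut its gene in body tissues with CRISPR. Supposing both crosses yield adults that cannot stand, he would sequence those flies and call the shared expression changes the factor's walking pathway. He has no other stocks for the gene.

1. Where would the shared changes come from?

They would come from any mixture of factor loss, reagent side effects and simply lying helpless. Even the walking defect need not show a requirement. Strong RNAi and body-tissue CRISPR against Drosophila pkm both leave adults caught in their food, unlike inherited loss of that gene. Should his factor prove similar, he would be mapping a requirement that does not exist.

2. What should he do before spending the money?

He should obtain two independent nulls, which inherit a disabled gene, and verify their sequences. He should then score walking beside both crosses and driver-only controls at the same temperature, inverting vials before emergence so that no helpless flies are lost.

3. How does the outcome change his plan?

If the nulls walk, he should drop the pathway claim and test each reagent in true nulls and wild-type flies against reagent-free siblings. A defect persisting in nulls is that reagent's artifact. If the nulls cannot walk, he should restore the gene to confirm rescue, then spend the funds on null, rescued and control flies.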